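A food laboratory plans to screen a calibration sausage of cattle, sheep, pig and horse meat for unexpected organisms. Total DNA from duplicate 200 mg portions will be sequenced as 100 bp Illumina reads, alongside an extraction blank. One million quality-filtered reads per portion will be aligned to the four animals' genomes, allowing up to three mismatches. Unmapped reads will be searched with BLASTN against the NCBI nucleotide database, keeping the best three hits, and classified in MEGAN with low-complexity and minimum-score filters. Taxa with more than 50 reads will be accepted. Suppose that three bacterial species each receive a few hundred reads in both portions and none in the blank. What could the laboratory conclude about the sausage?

The readout counts reads that resemble database entries bearing a bacterial name. Genuine bacterial DNA would do this, and a few hundred reads per million is plausible for minced meat. However, animal DNA would do the same if a bacterial assembly contained stray cattle, sheep, pig or horse sequence, a recognised defect of public databases.

Subtracting the animal genomes does not remove this possibility. Reads with more than three mismatches, or from satellites and other repeats poorly represented in the assemblies, pass into the unmapped pool. Only a few hundredths of a percent of the starting reads need to match a contaminated entry, and one abundant satellite could easily supply that many. Such matches score highly and need not be low in complexity. Keeping just three hits can also hide the animal matches that would make MEGAN withhold a bacterial assignment, as well as related bacteria that would make a species name uncertain.

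A sausage with no bacteria could therefore give exactly this result. Both portions contain the same animal DNA, so they would agree and pass the 50-read threshold. The blank would be clean because it contains no meat. It argues against reagent contamination but cannot test for mislabelled references.

The laboratory can conclude only that some reads reproducibly match three bacterial entries. Whether those bacteria are present cannot be judged without a further check, and they should not yet be reported. The reads should be mapped back to each bacterial genome: real presence gives hits scattered across the chromosome, whereas stray animal sequence gives piles on a few short regions or contigs. Those regions should then be searched against mammalian sequences and independent assemblies of the same bacterium. Ordinary meat spoilage organisms are more credible than ecologically odd ones, but any that pass still indicate only DNA, with culture needed to show viability.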